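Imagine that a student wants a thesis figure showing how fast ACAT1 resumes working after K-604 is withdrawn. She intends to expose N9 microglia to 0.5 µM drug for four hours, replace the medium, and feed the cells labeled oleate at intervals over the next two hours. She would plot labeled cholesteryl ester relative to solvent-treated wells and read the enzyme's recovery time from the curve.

Data like hers arise when cells take up oleate, convert it to oleoyl-CoA and use ACAT to join it to their own cholesterol. The counts therefore depend on substrate supply as well as on how much enzyme is free of drug.

**Question 1. What will her curve show, and why is that a problem?**

Esterification will rise well above the solvent control. That correctly describes the living cells, but it does not time the enzyme's recovery. This treatment raises cholesterol in mitochondria-associated ER membranes, where ACAT1 is enriched, without changing whole-cell cholesterol. The added substrate probably feeds the overshoot, although that link has not been proved. ACAT1 also gathers in those membranes and might play a part.

**Question 2. What procedure should replace hers?**

She should assay lysates in mixed micelles, which supply cholesterol in excess. The earlier inhibition can still be detected after the cells are dissolved in detergent and diluted.

She washes drug and solvent wells in the same way, collecting one set before the wash and others at 30, 60 and 120 minutes. To each well of a six-well plate she adds 75 µL of buffer containing 50 mM Tris, 1 mM EDTA, 1 M KCl, 2.5% CHAPS and protease inhibitors. She mixes 10 µL of this with 100 µL of micelles containing 11.1 mM phosphatidylcholine, 1.8 mM cholesterol and 9.3 mM taurocholate. After a ten-minute reaction with radiolabeled oleoyl-CoA at 37°C, she extracts with two parts chloroform to one part methanol, isolates cholesteryl ester by TLC and counts it. Finally, she converts activity per milligram of protein to a percentage of the control harvested alongside.

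**Question 3. What should the figure report?**

Micelle activity levels off at the control value after roughly an hour without drug. Its distance from the oleate curve is not a measure of accumulated cholesterol. She should plot the micelle time course and give its return to control as the recovery time.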